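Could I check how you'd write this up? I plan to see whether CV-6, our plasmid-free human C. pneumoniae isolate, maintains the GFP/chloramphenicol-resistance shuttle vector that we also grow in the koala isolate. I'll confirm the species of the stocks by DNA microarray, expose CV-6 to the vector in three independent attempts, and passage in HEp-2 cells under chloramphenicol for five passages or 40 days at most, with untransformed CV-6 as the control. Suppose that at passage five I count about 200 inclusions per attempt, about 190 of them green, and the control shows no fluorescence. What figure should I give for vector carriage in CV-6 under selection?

What catches my eye is that the koala isolate is also C. pneumoniae, so a species call on the microarray won't separate it from CV-6. Your transformed koala culture is already green and chloramphenicol resistant, and if it got in, selection would favour it. Could that be what you're counting?

It would need a route in. You're adding purified vector DNA, which brings no live chlamydiae, and these organisms don't grow in medium without host cells. If the green koala strain were in your CV-6 stock or HEp-2 cells, it should appear in the untransformed control too, and that shows no fluorescence. A stray transfer during passage could explain one culture, but here it would have to hit all three independent attempts and miss the control. With ordinary separate handling, that's unlikely. Nor is success in CV-6 surprising enough to need another explanation, since a plasmid-free isolate has no resident plasmid to compete with the vector. I'd accept these as CV-6 transformants.

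That leaves 190 out of 200 per attempt, or roughly 570 out of 600 overall. I'd write: "At passage five under chloramphenicol selection, approximately 95% of CV-6 inclusions carried the vector, as scored by GFP fluorescence (three independent transformations, about 200 inclusions each). Untransformed CV-6 showed no fluorescence." Put the three individual percentages alongside it so readers can see the spread.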